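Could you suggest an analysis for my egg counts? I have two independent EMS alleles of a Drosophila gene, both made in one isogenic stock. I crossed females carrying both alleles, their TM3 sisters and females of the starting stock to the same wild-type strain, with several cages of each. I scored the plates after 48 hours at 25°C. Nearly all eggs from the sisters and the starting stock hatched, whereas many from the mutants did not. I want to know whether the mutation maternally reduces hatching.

Go ahead and compare the hatch rates directly. Calculate each as one minus the fraction unhatched, aiming for 300 to 400 eggs per genotype. Fit a binomial model with maternal genotype as the predictor, allowing for variation between cages, and report the mutant's deficit against each control with a confidence interval.

Such counts become misleading when the inbred starting stock is itself subfertile. The apparent deficit then depends on which control you choose, and you have to stage timed embryos and analyze them with and without the background arrests. Your starting stock hatches nearly all its eggs, just as the balancer sisters do. There is no appreciable background loss to separate out, so that extra work is unnecessary here.

Your crosses also handle the other usual concerns. Independent alleles complement unrelated induced mutations, and wild-type fathers give every embryo a working copy of the gene. A clear deficit against both controls therefore supports a maternal effect on hatching. You can stain embryos later if you want to learn why the eggs fail.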